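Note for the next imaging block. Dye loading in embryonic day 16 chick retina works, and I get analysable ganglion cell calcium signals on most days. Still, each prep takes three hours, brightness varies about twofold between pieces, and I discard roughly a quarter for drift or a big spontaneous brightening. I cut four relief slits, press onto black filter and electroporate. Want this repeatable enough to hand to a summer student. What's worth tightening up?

I'll tighten handling first, since cuts, corners and pressure can trigger spreading depression, a likely cause of the big brightenings. I'll try replacing the slit mount with smaller, rounded pieces from areas that never folded, seat the tissue by wicking through the filter, and add a light harp and 20 minutes of settling against drift.

Normal retinal waves also occur at this age, so I'll check the discarded movies. Brief, recurring events suggest those, while a slow front with clouding and prolonged silence suggests spreading depression. For that, I'll try 3 to 4 mM magnesium during preparation. Shape may matter less in embryos, so I'll see whether fronts start at slits or corners.

For loading, I'll fix the retinal region, dye concentration, volume, electrode gap and pulse settings. Twofold brightness variation is tolerable with background-subtracted ΔF/F.

The student gets ready-made aliquots, a timed checklist, example rejection movies and three supervised preps, loading several pieces per session to save time.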